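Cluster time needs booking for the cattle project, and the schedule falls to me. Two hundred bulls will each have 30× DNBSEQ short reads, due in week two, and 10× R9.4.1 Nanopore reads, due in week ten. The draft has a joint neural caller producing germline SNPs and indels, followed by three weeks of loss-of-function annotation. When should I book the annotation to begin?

The date depends on an assumption that a thin, error-rich dataset will improve a deep, clean one. Yet where the first source already gives a clear answer, a shaky second opinion mostly adds doubt, and an algorithm won't necessarily disregard it.

For these bulls, that would mean Nanopore's inconsistent homopolymer lengths unsettling sound short-read indels. I might wait eight weeks for a less accurate list of frameshifts.

With human Illumina data at these depths, joint calling can roughly triple the error, even when trained for the mix. Its advantages come with low short-read coverage or much deeper Nanopore. The record across labs is uneven, and cattle on DNBSEQ need their own test.

I'll ask for early sequencing of one animal with trusted genotypes, unused in training, at 30× and 10×. I'll call each platform alone and both together, and calculate (1 − joint F1)/(1 − short-read F1) separately for SNPs and indels. Annotation gets booked straight after short-read calling, and I'll move it past week ten only if those ratios come out below one.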